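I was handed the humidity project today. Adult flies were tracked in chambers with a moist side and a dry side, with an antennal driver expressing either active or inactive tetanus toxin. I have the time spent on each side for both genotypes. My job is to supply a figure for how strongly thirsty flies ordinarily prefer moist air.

Quoting the inactive-toxin mean could understate that preference, because the inactive protein sometimes impairs behavior too, giving an intermediate score. I need flies expressing neither toxin, so I'll cross UAS-TNT to the driver's empty landing site and run the offspring beside both existing genotypes in matched backgrounds. Their mean of (moist time − dry time)/total time will be my normal value. No standard correction can replace that measurement. Meanwhile, I'll label the current number by genotype and note that ordinary preference may be stronger.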